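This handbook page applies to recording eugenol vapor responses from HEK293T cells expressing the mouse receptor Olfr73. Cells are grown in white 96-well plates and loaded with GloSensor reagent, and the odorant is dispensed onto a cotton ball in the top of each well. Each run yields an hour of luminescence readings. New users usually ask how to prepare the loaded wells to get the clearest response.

The light comes from living cells supplied with substrate by their medium. Removing medium shortens the vapor's route but weakens the response.

1. Leave 50 µL per well, because dropping to 20 µL can sacrifice roughly two thirds of the peak.
2. Pipette the same volume everywhere, including controls, because unequal volumes mimic receptor differences.
3. Keep the cotton above the liquid, so that only vapor reaches the cells.
4. Check neighboring volumes in 10 µL steps against equally filled unstimulated wells, because the evidence is limited and more may be better.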